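It is easy to mistake a local inhibitor for an inactive one. In the lining of blood vessels, DLC1 can prevent the signalling protein Rho from switching on at a cell's base. Active Rho elsewhere keeps the cellular total high, so a bulk assay reports no inhibition.

Immunologists face a related trap when depleting dendritic cells from inflamed lungs. Conventional cells disappear, inflammatory ones accumulate, and the overall count scarcely moves. Whether the other components stay constant or move in opposition, a sum understates what happens to one of them.

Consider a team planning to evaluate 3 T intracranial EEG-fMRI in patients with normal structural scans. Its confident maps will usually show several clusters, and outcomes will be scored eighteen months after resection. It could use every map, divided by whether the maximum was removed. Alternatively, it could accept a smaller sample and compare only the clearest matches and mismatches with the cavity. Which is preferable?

Using every map seems to promise more power, but "maximum spared" is a sum, like total Rho or the overall cell count. The association with failure can reside in just one component, the maps with no cluster resected. Adding patients who lost a weaker cluster, and who frequently do well, makes the test look poorer and gives them an unduly bleak forecast.

The team should take the second course, comparing maps whose peak voxel was resected with those in which no significant cluster was. Partial matches should be shown separately as indeterminate. Unlike a measured cell subset, they are too poorly characterised to be assigned a direction. As the pattern has not appeared consistently across centres, the team should also run the pooled version as a sensitivity check.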